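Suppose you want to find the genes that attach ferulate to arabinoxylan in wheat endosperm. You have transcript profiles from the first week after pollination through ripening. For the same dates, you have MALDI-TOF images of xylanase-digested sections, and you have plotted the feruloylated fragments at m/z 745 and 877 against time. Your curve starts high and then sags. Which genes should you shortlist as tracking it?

Those spectra arise when xylanase cuts the wall into short pieces that still carry their esters. In young grain, a great many pieces carry acetyl groups, and very few carry ferulate. Every piece also has an isotope peak two daltons up, about a tenth as tall as its main peak.

Now, two acetylated pieces appear at 743 and 875. Add two, and you land on your targets, within about 0.01 Da. An ordinary TOF cannot tell them apart. So your curve may start high because of acetylation, and you could shortlist genes for the wrong modification.

Before you correlate anything, cut new sections from each date and digest them with xylanase and acetylxylan esterase together. Don't reach for alkali, which takes ferulate off too, and do test your esterase on a feruloylated standard. Use enough that 743 and 875 disappear from the earliest sample, and see that 745 and 877 survive. Then divide feruloylated by nonferuloylated signal and rank your genes against that relative index. The new curve may even run the other way.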